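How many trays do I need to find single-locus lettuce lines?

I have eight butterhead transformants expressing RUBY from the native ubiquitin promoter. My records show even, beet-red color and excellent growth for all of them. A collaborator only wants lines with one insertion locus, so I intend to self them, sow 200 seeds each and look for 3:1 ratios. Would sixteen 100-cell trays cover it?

Hold off on the trays and sow some wild-type lettuce, in several batches so that flowering overlaps. Your plants may give only 0–50 selfed seeds each. Evenly deep red lettuce with that promoter seems to be largely male sterile, even when it thrives and its pollen looks yellow.

It can still serve as the mother. Beginning with the very first heads, wipe wild-type pollen across the stigmas, add tags, and pick those heads around two weeks later. Allow the others to self, and buy trays once you have counted plump seed. Think in tens per line.

Crossing also answers your question with fewer seedlings. For k unlinked loci, the colored fraction is 1 − (1/2)^k, so one locus gives 50% and two give 75%. Roughly 40–50 seedlings will separate those. Pink counts as a carrier, patchy gets its own column, and an excess of green needs genotyping.

Little material underlies that yield estimate, so compare your own tagged and untagged heads. If your collaborator needs plentiful seed, use the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.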